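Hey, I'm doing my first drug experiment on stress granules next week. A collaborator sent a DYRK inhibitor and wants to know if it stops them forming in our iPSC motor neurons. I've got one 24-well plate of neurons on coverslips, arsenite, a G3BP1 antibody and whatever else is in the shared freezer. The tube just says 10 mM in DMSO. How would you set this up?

I'd run vehicle and 0.1, 1 and 10 µM inhibitor, each with and without arsenite, in triplicate. Ask for the compound's name first, since potency and selectivity vary.

- Pretreat for one hour, keeping DMSO at 0.1% everywhere. Dilute in conditioned medium and add gently, because neurons lift easily.
- Add 500 µM arsenite for one hour with the drug still present.
- Fix in 4% PFA for 15 minutes, then stain for G3BP1, DAPI and, if available, βIII-tubulin.
- Score about 100 neurons per coverslip blind, noting granules and damage.

If there's cycloheximide, reassign two unstressed wells to 50 µg/ml plus arsenite as a suppression control. If you have a HuR antibody and a spare channel, add that too, since granule loss with HuR moving into the cytoplasm could reflect an indirect effect on nuclear RNA-binding proteins. DYRK3 inhibition is best known for delaying granule dissolution, so test washout recovery on your next differentiation, even if formation looks normal.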